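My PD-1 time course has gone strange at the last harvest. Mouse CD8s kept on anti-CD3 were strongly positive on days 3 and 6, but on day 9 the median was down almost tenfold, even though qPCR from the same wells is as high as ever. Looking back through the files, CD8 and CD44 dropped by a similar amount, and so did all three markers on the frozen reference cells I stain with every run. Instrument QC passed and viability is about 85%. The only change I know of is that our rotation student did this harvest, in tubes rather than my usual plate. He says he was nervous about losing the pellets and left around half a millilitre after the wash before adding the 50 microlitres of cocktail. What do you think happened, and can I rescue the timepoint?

The cocktail was almost certainly diluted. Adding 50 microlitres to 500 makes every antibody about elevenfold weaker, which explains why all three markers fell, reference cells included, while the mRNA held.

If you have spare day 9 cells, frozen or freshly harvested, restain them alongside the reference. Fixed leftovers are worth trying, although fixation can alter epitopes. To confirm the cause, stain reference cells with and without the extra 500 microlitres.

Otherwise, exclude those medians and repeat the timepoint. Normalising to the reference is only a rough guide, because understaining doesn't scale equally across samples. Percent positive may be usable, with a caveat, if the populations still separate clearly.

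For next time, show him how to decant in one motion and blot, or have him use your plate.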